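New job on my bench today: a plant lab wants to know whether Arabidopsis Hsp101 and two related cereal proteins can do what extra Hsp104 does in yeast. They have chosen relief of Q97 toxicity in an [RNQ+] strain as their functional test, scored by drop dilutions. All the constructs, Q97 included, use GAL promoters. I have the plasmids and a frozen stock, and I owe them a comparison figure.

Timing is what could spoil this. Q97 aggregates within a few hours, leaving a chaperone induced at the same moment little time to act. Plated directly, even Hsp104 can give a sprinkling of colonies that I might mistake for escapers. Inducing overnight in liquid can turn that into uniform rescue, probably as Rnq1 seeds are lost and protected cells grow out. Support for this is narrow and may not extend to plant proteins, so I'll run both routes.

1. I'll make every transformant fresh from the one stock and keep their histories alike, since a long-propagated suppressor strain may already have lost its seeds.
2. I'll grow independent clones in selective lactate at 30°C, including Hsp104 and empty vector.
3. Part of each culture goes into selective 2% galactose overnight, and the rest keeps growing in lactate. I'll pilot this on the controls, tuning the time until Hsp104 spots are even and empty vector is still inhibited. I won't passage for days, because soluble Rnq1 can rise even in controls.
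4. I'll equalize densities and spot tenfold dilutions of both sets on selective galactose and glucose.
5. I'll judge mainly the preinduced set, looking for repeatable, uniform growth beyond its own empty vector. Unequal glucose spots are acceptable there, because Q97 kills cells overnight.
6. I'll count isolated colonies in the direct set. Any that keep appearing with a plant gene but not with empty vector count in its favor. This set also tests immediate protection.
7. I'll retransform positives and verify Q97 expression, since the preculture can enrich unrelated escapers.
8. I'll compare Rnq1 in supernatant and pellet. I'll also express each positive without Q97 and compare soluble Rnq1 with empty vector after one and seven days.

If a plant protein erodes seeds, I'll report that as a mechanism of suppression, without claiming that it protects cells that retain the prion.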